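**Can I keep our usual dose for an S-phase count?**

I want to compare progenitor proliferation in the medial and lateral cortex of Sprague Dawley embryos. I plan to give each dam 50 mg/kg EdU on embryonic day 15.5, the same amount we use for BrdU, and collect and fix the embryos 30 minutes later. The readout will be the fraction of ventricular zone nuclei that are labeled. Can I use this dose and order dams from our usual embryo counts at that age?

Yes to both. The time to worry about that dose is when the pregnancy continues to term, as in neuronal birth dating. Sprague Dawley dams given more than 25 mg/kg EdU deliver smaller litters, with toxicity the probable cause, so untreated averages overpredict the number of newborns. For that work you would inject 25 mg/kg once.

You are collecting after 30 minutes. The number of embryos is already set when you inject, and half an hour is too short for embryo loss to alter your harvest. Lowering the dose would gain you no extra specimens.

1. Divide the number of embryos you need by your usual count per dam at E15.5, and round up. Make sure this also gives enough independent litters, and add your normal allowance for females that aren't pregnant.
2. Weigh each dam and inject 50 mg/kg, which is 15 mg for a 300 g rat. Stagger the injections so that every dissection can start on time.
3. Collect and fix at 30 minutes. Consistent timing matters most here, since a longer interval lets additional cells enter S phase and take up label.
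4. Cut sections at matched levels, permeabilize them, and run your usual click reaction with fresh buffer, protected from light. Add a nuclear counterstain, and include tissue without EdU to judge background.
5. Look for a band of labeled nuclei in the outer part of the ventricular zone, where its progenitors sit during S phase.
6. Divide labeled nuclei by total ventricular zone nuclei in each region. Compare medial with lateral within each embryo, then average the differences within each litter, because littermates share a dam and an injection.

Keep the 50 mg/kg pulse and place the order from your normal embryo counts.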